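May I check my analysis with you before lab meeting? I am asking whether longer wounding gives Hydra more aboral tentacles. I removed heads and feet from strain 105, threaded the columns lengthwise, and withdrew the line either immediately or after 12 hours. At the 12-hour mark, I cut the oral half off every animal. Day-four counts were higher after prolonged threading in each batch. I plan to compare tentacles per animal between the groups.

Your comparison is sound. This assay can miss an effect when the animals are AEP, which induces Wnt genes without ectopic heads after impalement, or when a regenerating oral end remains to suppress the aboral wound. You used responsive 105 and removed that end in both groups, so neither concern applies.

Plot every animal's count, including zeros, and estimate the difference between groups with a confidence interval, treating batch as a blocking factor. A clear increase supports your reading that prolonged wounding promotes aboral tentacles under these conditions.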